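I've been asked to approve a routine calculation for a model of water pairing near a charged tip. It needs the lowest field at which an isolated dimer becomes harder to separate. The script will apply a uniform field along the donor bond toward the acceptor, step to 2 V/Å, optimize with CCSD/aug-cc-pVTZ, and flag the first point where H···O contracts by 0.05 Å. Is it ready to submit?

The question is about the work of separation, but the trigger is a length. That substitution holds only if the length keeps responding as the energy changes. Where an indicator goes flat, a threshold placed on it fires late or never, however much the underlying quantity moves.

The water dimer's contact has just such a flat region, extending to about 2 V/Å. Binding starts to climb above roughly 0.5 V/Å as the field polarizes the pair. So this script could hand the modellers an onset several times too high, or tell them there isn't one.

Could I trigger on the donor stretch instead? That risks firing early, since at 0.5 V/Å it has already moved red although the pair is marginally less bound.

The script isn't ready, then. The onset has to come from the binding energy against monomers in the same field. I'll add a dipole-aligned monomer optimization at every step, since reusing the zero-field monomer would inflate the binding. Then I'll obtain CCSD(T) energies at the basis set limit and subtract the dimer from the two monomers. The flag goes where that difference first rises clearly above its zero-field value, with extra points between 0.5 and 1.0 V/Å to locate it. The O–H red shift stays in the output to corroborate the rise beyond that point.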